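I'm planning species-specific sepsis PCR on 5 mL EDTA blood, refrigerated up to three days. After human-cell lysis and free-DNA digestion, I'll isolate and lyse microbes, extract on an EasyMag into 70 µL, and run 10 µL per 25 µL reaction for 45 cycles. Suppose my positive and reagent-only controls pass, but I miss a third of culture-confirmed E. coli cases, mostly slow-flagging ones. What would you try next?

I'd start by counting how many genomes reach the tube. Using 10 of 70 µL means each reaction sees about 0.7 mL of blood, whereas culture usually samples 20–40 mL. Slow flagging suggests a low load, often around 1 CFU/mL or less. At one genome per mL, even perfect recovery leaves about half the reactions empty, and at 50% recovery about 70% are empty. That alone could explain my misses, and extra cycles wouldn't help.

I also wonder about losing bacteria before extraction. EDTA destabilises the E. coli outer membrane, and cells damaged by storage or antibiotics may break during human-cell lysis, exposing their DNA to the nuclease. A passing PCR control wouldn't reveal this. Even a twofold loss matters near the detection limit, although I can't tell its size here without a recovery test.

Inhibition seems less likely after microbial enrichment and silica extraction, and an internal amplification control in the missed eluates would settle it.

My likeliest explanation is too few target copies per reaction, so I'd first test much more of the eluate, using several reactions or a smaller elution volume with a larger reaction. I'd then consider 10 mL or more of blood and a multicopy E. coli target. Alongside that, I'd spike blood with roughly 1–10 CFU/mL and compare immediate processing with three days' refrigeration, switching to same-day processing if recovery falls. Some very low-load cases will still be missed, so a negative PCR cannot replace culture.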